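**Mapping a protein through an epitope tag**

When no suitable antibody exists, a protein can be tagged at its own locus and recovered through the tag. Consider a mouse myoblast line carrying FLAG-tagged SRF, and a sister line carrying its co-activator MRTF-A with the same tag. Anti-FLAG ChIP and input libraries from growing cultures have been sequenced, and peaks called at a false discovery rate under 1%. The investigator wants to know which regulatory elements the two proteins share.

Comparing the lists directly can mislead. The statistical threshold describes enrichment over input and does not predict how many sites will be confirmed. Upward of a quarter of calls may fall in inaccessible chromatin, chiefly away from promoters, and few of these withstand independent testing. They can masquerade as enhancers used by only one protein.

Both lists should therefore be restricted to open chromatin. After routine artifact removal, reduce every peak to its most enriched window of about 250 bp, and retain it only if that window directly overlaps a DNase-sensitive region. A primary myoblast map is acceptable for a myoblast line. Treat both proteins identically, archive the excluded peaks, and then compare.

Direct evidence about excluded peaks is limited, and some will be real. Check by running qPCR in two independent ChIPs on 10 to 15 random regions each from retained peaks, excluded peaks, and open regions lacking peaks. Only the first group should commonly reach twofold enrichment over negative control regions. The filter is unsuitable for pioneer factors, heterochromatin proteins, or cultures whose chromatin has been remodeled relative to the map, as happens during differentiation.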